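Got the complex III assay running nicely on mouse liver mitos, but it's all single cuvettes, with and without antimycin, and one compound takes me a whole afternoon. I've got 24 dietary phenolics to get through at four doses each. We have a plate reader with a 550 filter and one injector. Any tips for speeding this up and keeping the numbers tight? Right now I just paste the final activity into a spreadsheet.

Move it to 96-well plates and start reactions with the injector. Four compounds at four doses, in duplicate with and without antimycin, fill 64 wells, so six plates cover everything with room for controls.

- Use 200 µL of your current mix, typically 75 µM cytochrome c and 100 µM decylubiquinol, with DMSO matched at 1% or less. Try 0.5 to 3 µg protein per well and pick an amount in the linear range.
- Inject decylubiquinol last, keeping it acidified, cold and dark, and reprime after pauses. If it sticks to the tubing, use a multichannel.
- Run one or two columns at a time, reading every 5 to 10 seconds for two minutes.
- Keep antimycin pairs at every dose, because many phenolics reduce cytochrome c directly. Add cytochrome c just before reading, and check the top dose without mitochondria, since subtraction can fail if the background competes for substrate.
- Put vehicle wells in every run and a half-inhibiting myxothiazol dose on every plate, using a fresh aliquot of one prep.

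Export raw traces with a plate map, and plot the total rate, antimycin rate and their difference against dose in the same units. A falling total with stable background supports inhibition, while a steady total with rising background suggests interference. Summarize activity as percent of vehicle, as a filter can blunt the narrow 550 nm peak and distort absolute activities. Check one compound you've already measured first, then confirm hits in cuvettes on independent preps, adding oxygen uptake if the background rose.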